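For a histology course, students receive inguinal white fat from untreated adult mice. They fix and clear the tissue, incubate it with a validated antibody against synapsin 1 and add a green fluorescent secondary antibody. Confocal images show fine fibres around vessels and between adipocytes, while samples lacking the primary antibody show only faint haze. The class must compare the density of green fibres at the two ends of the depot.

**1. The green signal comes from an antibody bound to native synapsin 1. Why does that matter?**

It means that the images report protein already present in the nerves, and most nerves in this depot contain it. No introduced promoter has to function for a fibre to appear.

**2. When would a synapsin-based label be misleading here?**

Trouble arises when systemic AAV9 expresses GFP from the hSyn1 promoter fragment. Axons containing tyrosine hydroxylase or CGRP can then remain invisible, even with anti-GFP staining, so EF1α plus counterstaining is the better starting point. Findings on this are limited and vary by laboratory, and anyone using such vectors should check overlap with both markers. These mice received no vector, so the problem does not apply.

**3. How should the students make their comparison?**

They should proceed normally. After confirming antibody penetration, they set a threshold from the no-primary samples, trace fibres in equal volumes at each end, and compare length per volume within each mouse. They can report the result as synapsin-positive fibre density.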